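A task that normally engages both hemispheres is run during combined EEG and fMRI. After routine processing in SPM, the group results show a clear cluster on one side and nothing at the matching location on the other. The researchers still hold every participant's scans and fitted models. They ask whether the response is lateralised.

**What would a quick claim of lateralisation get wrong?**

It could mistake untested cortex for inactive cortex. EEG equipment can dim the images locally, probably through its cables. SPM drops any voxel that fails to exceed 80% of the global mean in every volume, and one participant's loss applies to the whole group.

**How can the researchers tell the difference?**

They should lay every first-level mask and the group mask over the anatomy, measure each region's coverage, and look for matching shadows in the mean functional images. A looser p-value cannot reveal discarded voxels.

**What should follow if dim but usable cortex was dropped?**

They can multiply each person's normalised, smoothed volumes by G / M, where M is that person's mean image and G is the average of those means, avoiding near-zero denominators. They then refit both levels and recheck coverage. Shared dimming may require a lower intensity threshold with an explicit brain mask. Rescaling has little validation, so they should check whether effects track attenuation and compare temporal signal-to-noise between sides before directly testing equally covered, homologous regions.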